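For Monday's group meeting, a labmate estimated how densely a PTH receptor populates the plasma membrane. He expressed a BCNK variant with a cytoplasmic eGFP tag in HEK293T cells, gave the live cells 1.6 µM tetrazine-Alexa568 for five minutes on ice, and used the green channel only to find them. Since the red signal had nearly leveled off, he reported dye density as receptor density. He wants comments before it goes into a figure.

Count the receptors independently through eGFP. Calibrate brightness per molecule for eGFP and BCNK-unquenched dye using fluorescence correlation spectroscopy, then convert membrane count rates into molecule numbers. The fraction labeled equals 0.8 × dye number/visible eGFP number.

His leveling signal probably marks the end of the opening 1-2 minute burst, after which live-cell labeling lags far behind solution kinetics. Around 80% of receptors may still lack dye. Prolonging or warming the incubation recovers little, while concentrating the dye gives shrinking gains and threatens cell health. Not every lab sees this shortfall, so he should verify it before rescaling.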